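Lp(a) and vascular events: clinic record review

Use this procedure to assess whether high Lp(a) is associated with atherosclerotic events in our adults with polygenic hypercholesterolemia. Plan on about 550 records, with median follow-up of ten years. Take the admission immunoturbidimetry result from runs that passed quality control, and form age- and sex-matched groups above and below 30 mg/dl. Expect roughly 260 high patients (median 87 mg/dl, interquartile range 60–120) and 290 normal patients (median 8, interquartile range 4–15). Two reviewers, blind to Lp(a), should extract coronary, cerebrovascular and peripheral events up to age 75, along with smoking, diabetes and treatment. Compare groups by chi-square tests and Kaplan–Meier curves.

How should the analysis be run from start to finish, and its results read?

Let's imagine we finish with the wrong answer, even though every assay run passed and both reviewers agreed. Neither check can tell us whether we drew the line in a sensible place, so could 30 mg/dl have created the association?

For that, we would need many patients near the line, with their events driving the difference. But three quarters of our high group are at 60 or above, and three quarters of our normal group are at 15 or below. Moving the line to 50 reclassifies fewer than about 65 of 550 patients and leaves medians that are still far apart. Modest assay bias from apo(a) isoform size would move few people for the same reason. The estimate could shift a little, but a clear association is unlikely to vanish.

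Working further back, we reach admission itself. If patients were referred because they had both an event and high Lp(a), accurate extraction would faithfully reproduce that selection. Nothing here suggests this dominates, and we can check by separating events before admission from those after it.

So we can run the study as planned. We fix eligibility and event definitions, take the admission Lp(a), form the matched groups, and have the blinded reviewers date each first event. We tabulate smoking, diabetes and treatment, then compare event proportions by chi-square. For Kaplan–Meier curves and a log-rank test, we follow patients who were event-free at admission, censoring at last contact, death or age 75, and report earlier events separately. A Cox model gives an adjusted hazard ratio, with continuous Lp(a) as a supporting analysis. More and earlier events in the high group, the likeliest result, would mean that Lp(a) marks risk in this clinic population, without proving causation. A null result with a wide interval would leave a modest association open.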